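Reciprocal pulldowns are meant to confirm that two proteins belong to one complex: catch either, and the other should follow. In membrane complexes, however, true partners often pass only one way, possibly because a tag is hidden. Insisting on both rejects real members.

Protein measurements are similarly used to confirm that an added gene works. But cells given the self-repressing clock gene CRY1 can show stronger activity with less total protein, possibly through feedback. In each case, a reasonable expectation becomes a veto over unusual successes.

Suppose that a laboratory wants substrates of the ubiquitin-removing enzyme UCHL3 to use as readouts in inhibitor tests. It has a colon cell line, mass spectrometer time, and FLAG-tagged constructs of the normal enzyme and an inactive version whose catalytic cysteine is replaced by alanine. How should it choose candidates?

Convention offers another such veto: accept only proteins that prefer the inactive version, which should grip without letting go. Like two-way capture or extra CRY1, that preference is something real cases can lack. Sparse evidence shows this mutant losing Ku80, which normal UCHL3 binds and acts on in vitro, probably because loose ubiquitin stoppers the mutant. A useful readout could be thrown away.

The laboratory should make normal enzyme versus tag alone its main search, with a separate mutant-versus-tag comparison alongside. Twofold enrichment at a 5% false discovery rate is a sensible start. Proteins consistently caught only by normal enzyme should remain candidates, and be tested directly for ubiquitin removal.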